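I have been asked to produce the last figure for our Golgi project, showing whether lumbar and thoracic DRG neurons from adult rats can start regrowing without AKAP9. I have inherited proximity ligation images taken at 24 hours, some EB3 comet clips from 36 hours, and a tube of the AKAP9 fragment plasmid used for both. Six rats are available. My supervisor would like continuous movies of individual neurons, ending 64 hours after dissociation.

Reusing that tube is tempting, but everything it has done for us ended by 36 hours. Beyond short assays, the fragment makes these neurons too unhealthy to follow. I would be counting dying cells as blocked, or selecting weak expressers by excluding them.

I need marked CRISPR knockout instead. My worry would be slow protein turnover, but delivery before plating should reduce AKAP9 by 48 hours and keep axons from starting through 64. That depletion timing rests on little evidence, so I will stain sister dishes for AKAP9 and GM130 at 48 hours.

One rat supplies one reaction, so I will assign three to targeting guides and three to a non-targeting guide. Each reaction gets 1 µg of BFP-marked Cas9 plasmid and 0.5 µg of membrane GFP. BFP-negative green neighbours give me a comparison within each dish. I will film every 20 minutes from hour 24, blind the files, and calculate initiators over viable, initially axonless cells per rat, checking deaths separately.

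The inherited fragment data will support the Golgi link, which whole-cell knockout cannot establish alone.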